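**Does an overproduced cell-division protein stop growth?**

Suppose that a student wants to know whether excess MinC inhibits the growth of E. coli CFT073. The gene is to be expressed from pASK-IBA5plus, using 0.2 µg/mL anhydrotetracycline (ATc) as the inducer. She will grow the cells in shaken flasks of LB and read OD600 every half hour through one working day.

The customary design adds inducer at inoculation and compares the culture with an untreated twin, but this blames the protein for a slowdown that also occurs without it. CFT073 carrying empty pASK-IBA5plus grows more slowly in LB when it receives this dose from the outset. Plasmid-free cells show no significant change, so testing ATc on them gives false reassurance.

The student should move the induction to OD600 0.5, where the empty vector shows no detectable slowdown and a strong inhibitor can still be seen to halt growth.

1. Grow three independent cultures each of the MinC strain, the empty-vector strain and plasmid-free CFT073, all without ATc.
2. Divide each culture at OD600 0.5, and add 0.2 µg/mL ATc to one half.
3. Continue the readings, and verify that the two empty-vector halves grow alike.
4. Compare the induced MinC cultures with the empty vector induced at that same density.

The short remaining growth period could let a mild effect escape notice. She should therefore report matching curves as no inhibition detected, and a reproducible shortfall as inhibition by MinC.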